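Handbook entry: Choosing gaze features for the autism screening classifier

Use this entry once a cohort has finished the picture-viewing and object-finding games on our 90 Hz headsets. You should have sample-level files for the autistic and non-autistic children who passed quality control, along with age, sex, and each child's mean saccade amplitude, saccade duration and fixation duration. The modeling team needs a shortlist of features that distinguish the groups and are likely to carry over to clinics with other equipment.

Complete these steps for each game, using training data only.

1. **Calculate each child's percentage of invalid samples in the analyzed period.** Do so even if most values are below 1%. Saccades fill little of a recording and last about five samples each, so a few gaps concentrated around them can cut them short or delete them. A classifier could end up learning who is hard to track.

2. **Run a rank-sum test on loss by group, and plot every feature against loss.** Passing the same cutoff does not make groups equally well tracked, and neither does discarding the worst files.

3. **Fit `feature ~ group + age + sex` to the children's means.** This gives the baseline difference, including any contribution from tracking.

4. **Fit `feature ~ group + age + sex + percent_invalid`, with loss as a continuous slope.** The shortlist rests on this step, which is essential when loss is unequal. Keep the term even if sensory discomfort makes autistic children shift the headset. Saccades shortened by that route are recording errors, which another clinic's device may not reproduce. Add a random intercept for child only if children have repeated rows.

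5. **Inspect overlap and influential children.** Adjustment cannot rescue groups with entirely separate ranges of loss. Where a few files dominate, repeat the fit without them or substitute `log(1 + percent_invalid)`.

6. **Tabulate both group coefficients and the loss slope, with confidence intervals.** A coefficient moving toward zero suggests that loss accounts for some of the difference. A steady coefficient with a wider interval reflects reduced precision.

7. **Shortlist as robust to loss only the features that survive.** Label those that fade as inseparable from tracking quality. Keep them on file, since loss may also follow symptom severity and adjustment may remove real differences. Evidence on the size of this bias is limited, so measure it afresh in every cohort.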